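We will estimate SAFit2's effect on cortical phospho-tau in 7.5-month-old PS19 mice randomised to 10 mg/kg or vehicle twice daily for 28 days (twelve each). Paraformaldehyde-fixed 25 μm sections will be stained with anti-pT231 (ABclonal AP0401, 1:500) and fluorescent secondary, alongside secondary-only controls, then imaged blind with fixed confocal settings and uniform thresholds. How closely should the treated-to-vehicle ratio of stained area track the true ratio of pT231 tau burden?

My first question is what the stained area contains besides pT231 tau. The antibody could bind another phosphoprotein, perhaps in glia, and secondary-only sections would not reveal that. A constant background would pull the ratio towards one, while a glial signal that responded to SAFit2 could imitate a tau effect.

How much would it take? If the true ratio were 0.50 and unchanging off-target staining made up 10% of the vehicle area, I would measure 0.55. It would need to make up half the area to give 0.75. These mice will be about 8.5 months old and overexpress mutant human tau roughly fivefold, so I expect abundant neuronal target. Nothing given suggests that cross-reactivity would rival it. Predominantly glial-shaped staining would change my mind, and a neuronal co-stain or a non-transgenic section would be an easy check, allowing for some endogenous mouse phospho-tau.

I also wonder about using area as a measure of amount. A bright cell can lose phospho-tau and remain above threshold, while a faint process can disappear after a small loss. Fixed settings do not eliminate that nonlinearity. However, where burden varies mainly through the number of affected neurons and processes, area is a reasonable proxy, and I would expect only modest distortion with unsaturated images.

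I therefore expect the ratio to track the direction and approximate size of a substantial change in pT231 burden, perhaps slightly understating it. I would proceed as planned and report relative pT231-immunoreactive area, without treating it as an exact biochemical fold change.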